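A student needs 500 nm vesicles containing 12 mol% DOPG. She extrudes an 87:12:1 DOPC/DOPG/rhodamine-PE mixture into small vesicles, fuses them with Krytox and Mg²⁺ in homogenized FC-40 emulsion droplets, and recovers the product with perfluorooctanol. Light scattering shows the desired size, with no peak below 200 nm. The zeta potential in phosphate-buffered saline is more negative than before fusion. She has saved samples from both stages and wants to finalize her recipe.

**Can she label this batch as 12% DOPG?**

She cannot, because the droplet process is selective. DOPC and the dye carry through roughly a third as well as DOPG. The expected DOPG fraction is therefore 12/(12 + 88/3), or nearly 30%, which fits the more negative potential.

**How should she choose her next mixture?**

She should analyze both saved samples by LC-MS with internal standards. Each lipid's final-to-initial signal ratio, divided by that of DOPG, gives its retention r. She then divides each target fraction by its r and rescales the results to total 100%. Retentions of one third for DOPC and dye would call for 94.6% DOPC, 4.3% DOPG and 1.1% dye.

**What would show that the new recipe works?**

She needs a composition measurement on the new product. The calculation is an unvalidated extrapolation, and retention may change with the mixture, so she should try 3%, 4.3% and 7% DOPG while tracking yield. Zeta potential against extruded standards provides only supporting evidence, because leftover Krytox or Mg²⁺ may affect it.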